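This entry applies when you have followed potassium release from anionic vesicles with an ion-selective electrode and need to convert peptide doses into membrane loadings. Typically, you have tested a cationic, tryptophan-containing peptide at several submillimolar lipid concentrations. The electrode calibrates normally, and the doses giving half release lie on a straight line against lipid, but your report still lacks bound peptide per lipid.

That line gives only apparent binding, whichever detector records leakage. Limited evidence suggests its partition coefficient can run severalfold above tryptophan-derived values, so measure free peptide.

Record blank-subtracted emission spectra, exciting at 280 nm, under matching incubation conditions. Fit two log-normal bands, fixing one's position and width from a known peptide standard in buffer and letting the blue-shifted one vary. Multiply the standard's concentration by the sample-to-standard free-band amplitude ratio. Subtract this free concentration from total peptide and divide by lipid. Repeat across both concentration ranges, because the coefficient can vary non-monotonically.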